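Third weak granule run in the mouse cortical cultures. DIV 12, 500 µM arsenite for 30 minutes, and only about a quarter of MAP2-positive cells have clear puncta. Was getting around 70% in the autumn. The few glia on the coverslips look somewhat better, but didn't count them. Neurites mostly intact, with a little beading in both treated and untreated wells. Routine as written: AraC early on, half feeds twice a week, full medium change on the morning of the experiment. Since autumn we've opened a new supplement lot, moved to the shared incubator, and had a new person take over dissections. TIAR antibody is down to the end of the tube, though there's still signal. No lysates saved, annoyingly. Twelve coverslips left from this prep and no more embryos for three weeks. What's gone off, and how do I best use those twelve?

My best bet is the new supplement lot, perhaps aggravated by the full medium change. Supplements supply antioxidants and affect neuronal health, so lots can shift arsenite sensitivity. Full changes also stress mature neurons, which fits the beading in untreated wells. Treat in conditioned medium from now on.

Next I'd suspect aging arsenite or fading TIAR staining, so make fresh arsenite and co-stain for G3BP1. The incubator and dissections come last, but check CO2, evaporation and cell density against autumn.

Use eight coverslips now. Compare conditioned medium with a full change, giving each one untreated and two at 500 µM fresh arsenite for 30 minutes. Use the other two in conditioned medium, one with old arsenite for 30 minutes and one with fresh for 60. Count glia too. Feed the remaining four with the old or a borrowed supplement lot for several days, two on that and two on the current lot, then stress them together.

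Rescue by conditioned medium or fresh arsenite gives you your fix, while G3BP1 puncta without TIAR means replacing the antibody. If only glia respond well, suspect the neuronal culture. A late supplement swap may not undo earlier damage, so split the next prep between lots, with an experienced dissector alongside. Meanwhile, use 60 minutes if it works.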